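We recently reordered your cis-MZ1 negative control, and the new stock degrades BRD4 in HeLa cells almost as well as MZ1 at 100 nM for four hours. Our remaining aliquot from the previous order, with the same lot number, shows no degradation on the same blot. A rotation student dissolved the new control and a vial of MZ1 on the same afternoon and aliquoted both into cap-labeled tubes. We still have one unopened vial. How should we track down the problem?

The likeliest explanation is that the new control tubes contain MZ1, through a labeling swap or contamination during aliquoting. Your inactive aliquot from the same lot argues against a lot-wide problem, though we can't yet exclude a fault with the individual vial. Please set aside all the tubes made that afternoon, and keep the original vials.

Have someone else dissolve the unopened vial in fresh DMSO, with no MZ1 on the bench. Repeat your 100 nM, four-hour treatment with that stock, the old control, the suspect control, that afternoon's MZ1 and vehicle. Add trusted MZ1 and any solution left in the original vials, if available.

If the fresh control is inactive, the problem almost certainly arose during preparation. An inactive "MZ1" tube then points to a swap, while activity in both suggests contamination or MZ1 dispensed into both sets. Replace both stocks, label the tube sides as well as the caps, and review any experiments that used them.

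If the fresh control also degrades BRD4, stop using it and send us the lot and order numbers and the blot, so we can investigate and discuss replacement. Save some solution for analysis. The two compounds have identical masses, so distinguishing them takes an HPLC method that resolves authentic standards, or NMR. Your old aliquot remains a suitable control in the meantime.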